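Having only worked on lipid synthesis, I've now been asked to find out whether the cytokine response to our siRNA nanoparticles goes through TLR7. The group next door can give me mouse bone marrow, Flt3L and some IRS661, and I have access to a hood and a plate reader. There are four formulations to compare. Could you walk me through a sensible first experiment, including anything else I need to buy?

Grow the marrow into a mixture containing plasmacytoid dendritic cells, which respond strongly through TLR7, then see whether the TLR7 blocker IRS661 reduces the response to your particles.

Buy a mouse IFN-α ELISA (plus one for whichever cytokine you originally saw), a control oligo, R848 to stimulate TLR7 and CpG-A to stimulate TLR9. You'll also need plates, a viability assay and RPMI with 10% fetal bovine serum, antibiotics and 50 µM 2-mercaptoethanol. Ask next door for CO2 incubator space and a sterile technique lesson.

For the control, order a scramble of IRS661's 20 bases with the same phosphorothioate backbone, avoiding its inhibitory 5′ TGC, any CG sequence and runs of G. The conventional 15-base control can stimulate these cells by itself.

Culture 1.5 million cells/mL with 100 ng/mL Flt3L for eight days, then plate 200,000 per well in 200 µL. Add buffer, 1 µM IRS661 or 1 µM control oligo for 30 minutes. Test each against medium, your four formulations (100 nM siRNA), R848 (100 nM) and CpG-A (1 µM). Triplicates take 63 wells, leaving room for empty particles. Collect supernatants at 20 hours and assay neat and diluted tenfold.

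TLR7 is likely involved if IRS661 suppresses the particle and R848 responses but spares CpG-A. The scramble should match buffer for every cytokine, with and without stimulus. If it stimulates, try another. Active empty particles implicate the lipids or endotoxin. If only the positive controls respond, increase the dose.

Repeat with three marrow preparations. Because oligos can bind cationic particles and alter uptake, never premix them, and confirm with TLR7 knockout marrow if you can get it.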